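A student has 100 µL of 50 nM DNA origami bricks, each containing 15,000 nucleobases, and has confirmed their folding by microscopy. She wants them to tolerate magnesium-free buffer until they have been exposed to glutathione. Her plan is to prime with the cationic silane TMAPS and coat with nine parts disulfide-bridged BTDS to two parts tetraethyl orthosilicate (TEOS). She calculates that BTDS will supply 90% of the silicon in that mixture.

The proportions in the tube need not be the proportions in the shell, because silanes can deposit at different speeds.

**1. Does her calculation show that the shell will be degradable?**

It does not. Even a minority of TEOS can produce a coating that withstands glutathione. The likely reason is that it lays down an uncleavable network while most of the bulky BTDS is still unincorporated. The change that matters most is to leave TEOS out altogether.

**2. How should she coat the bricks?**

She needs far more precursor and time than the 15-fold excess and six hours that suffice for TEOS. The amount of each silane is concentration × volume × nucleobases per brick × molar excess. Her tube holds 5 pmol of bricks, or 75 nmol of nucleobases. She should add 450 nmol of TMAPS, a sixfold excess, followed by about 9.4 µmol of undiluted BTDS, a 125-fold excess, and rotate for four days. If the unreduced coat does not protect this design, she should use more BTDS and wait longer.

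**3. How can she tell whether it worked?**

She should hold one aliquot in fresh 10 mM glutathione for three hours and another without it, then wash both. She should transfer them, along with bare and TEOS-coated bricks, to magnesium-free Tris-acetate-EDTA for three hours or more. Success means that gels or electron micrographs show breakdown only in the bare and reduced BTDS samples. Leftover silica does not imply failure, since protection can vanish before the material does.

Little evidence exists on blends, and laboratories report differing outcomes. Less TEOS or longer reduction might change the result, so she should run this check on any mixture she still hopes to use.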